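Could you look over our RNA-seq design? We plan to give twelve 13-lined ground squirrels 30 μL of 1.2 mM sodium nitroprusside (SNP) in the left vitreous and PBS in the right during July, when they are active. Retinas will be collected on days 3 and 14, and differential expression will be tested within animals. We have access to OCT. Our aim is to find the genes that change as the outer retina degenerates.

The most valuable change is to randomize separate squirrels to PBS alone for each collection day. With your dose, expect injury in something like half the right eyes, ranging from slight to as severe as on the left. Genes responding in both retinas will shrink or disappear in a paired contrast. PBS alone doesn't cause the degeneration, so SNP is probably affecting both sides, although the pathway has yet to be identified.

1. Record baseline OCT at several relocatable sites in every eye.
2. Rescan on day 1, when distortion is visible, and before collection. Score each eye against its own baseline, reserving thinning measurements for day 14, when the distortion has subsided.
3. Sequence retinas individually as three groups: SNP-injected, fellow and vehicle-only. Account for animal in the model.
4. Analyze fellow retinas as an outcome, alongside their OCT scores. Normal layering doesn't prove normal expression, so keep even the intact ones out of the reference group.

Build your main gene list from SNP-injected retinas versus time-matched retinas from the vehicle-only animals.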